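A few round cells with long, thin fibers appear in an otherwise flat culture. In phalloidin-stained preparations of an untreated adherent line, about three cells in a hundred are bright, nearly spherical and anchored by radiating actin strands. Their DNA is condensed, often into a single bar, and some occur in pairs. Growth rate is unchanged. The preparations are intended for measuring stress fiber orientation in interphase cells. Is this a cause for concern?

No. These are almost certainly normal mitotic cells. Adherent cells round up to divide, remaining attached by actin-rich retraction fibers, and their rounded cortex stains brightly. A single bar of DNA is a metaphase plate, and the pairs are daughters completing division. Three percent is typical of a growing culture. Dying cells would instead tend to show blebs and shrunken or fragmented nuclei.

The preparations can be used as they are, with exclusion rules set before measuring:

- Exclude cells with condensed chromosomes, along with small paired daughters that are still spreading, since their stress fibers have not fully reformed.
- For automated analysis, filter on small area, high circularity and intense DNA staining, then check a few fields by eye.
- Mask the retraction fibers as well, because tools such as OrientationJ may count them as stress fibers where they overlap a neighbor.
- Set focus and exposure on the basal fibers of flat cells, even if the mitotic cells saturate.

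There is no need to synchronize or serum-starve the culture, as both can alter stress fibers. Keeping density consistent matters more, because crowded cells tend to align with one another.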